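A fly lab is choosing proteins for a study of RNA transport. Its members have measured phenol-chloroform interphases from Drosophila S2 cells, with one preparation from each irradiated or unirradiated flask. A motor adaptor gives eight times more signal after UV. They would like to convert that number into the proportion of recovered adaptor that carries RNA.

Let the irradiated signal be U = b + f₁ and the control be C = f₀, where b is RNA-linked adaptor and each f is free adaptor. Subtraction yields b only if f₁ = f₀. But crosslinked complexes increase free-protein recovery, so f₁ exceeds f₀ by an unknown amount that could explain the entire enrichment, however repeatable.

The equality must therefore be built into the experiment. Label two cultures by SILAC, irradiate one, and combine equal amounts before extracting. Each label now contributes the same f, giving b = U − C out of a total of U + C. The proportion sought is (U − C)/(U + C), which describes recovered material only.

Linked adaptor also migrates slowly on SDS-PAGE, so removing RNA should return it to its normal position. Immunoblot equal aliquots with and without RNase. The bound-to-free ratio is (treated − untreated)/untreated, and only a clear gain supports binding. No gain leaves it undecided.

This approach rests mostly on human cell work, so check it with an established fly binder and a negative control.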